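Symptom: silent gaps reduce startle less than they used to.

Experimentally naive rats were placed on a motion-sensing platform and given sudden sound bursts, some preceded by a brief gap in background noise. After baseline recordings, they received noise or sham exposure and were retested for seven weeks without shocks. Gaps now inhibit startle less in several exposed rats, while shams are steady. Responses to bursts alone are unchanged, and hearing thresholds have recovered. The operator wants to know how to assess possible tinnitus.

Most people would first compare startle ratios with baseline and shams, and that is right here. Shock-free follow-up misleads when rats were trained by punishment to stop licking in silence, because that learning fades and controls turn positive. These rats were never trained. Gap inhibition modifies a reflex, so there is no punishment schedule to maintain.

For each background band, divide mean startle with a gap by mean startle without one. Report a sustained rise toward one, beyond baseline and sham variation, as impaired gap inhibition. It is compatible with tinnitus but does not prove it.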